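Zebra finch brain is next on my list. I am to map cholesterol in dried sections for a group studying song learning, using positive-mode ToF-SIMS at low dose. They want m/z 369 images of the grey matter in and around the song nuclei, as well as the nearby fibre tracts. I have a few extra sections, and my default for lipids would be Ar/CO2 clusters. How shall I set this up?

Counts arise only when cholesterol is both ejected and ionised, so sparing it from fragmentation isn't enough. In dried mouse brain on the J105, 70 keV Ar/CO2 trails the rougher 40 keV C60 and nearly loses cerebellar grey matter. Depending on the lab, C60 can lose grey matter too.

I'll therefore start with water clusters and, since mine is bird tissue, check them against Ar/CO2 on an extra section. I'll use neighbouring fresh grey-matter fields, positive mode and equal doses. If water's gain is well outside field-to-field scatter, I'll abandon my default for the finches.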